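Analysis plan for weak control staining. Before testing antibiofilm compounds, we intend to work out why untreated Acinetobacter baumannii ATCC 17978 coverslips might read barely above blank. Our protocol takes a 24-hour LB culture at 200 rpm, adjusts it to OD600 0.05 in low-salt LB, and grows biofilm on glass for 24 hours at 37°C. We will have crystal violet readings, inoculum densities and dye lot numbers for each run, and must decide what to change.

A hasty analysis would clear the inoculum because its density was correct, and then blame the dye. Yet at equal density, shaken starters produce much less biofilm on glass than stationary ones.

We will therefore change the starter first, growing it for 24 hours at 37°C without shaking and diluting it to OD600 0.05 as before. Its medium, vessel, volume and age will stay fixed. Earlier shaken runs will be analyzed separately. We will repeat untreated controls alongside every compound and calculate inhibition only against those new, blank-corrected controls.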